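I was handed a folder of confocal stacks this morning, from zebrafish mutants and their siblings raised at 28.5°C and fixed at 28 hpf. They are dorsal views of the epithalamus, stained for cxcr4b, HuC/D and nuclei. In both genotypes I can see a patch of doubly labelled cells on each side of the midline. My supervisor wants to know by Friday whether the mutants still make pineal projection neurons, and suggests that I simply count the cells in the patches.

Is there any reason to distrust these patches? They cause trouble when someone takes them for habenular progenitors. At 28 hpf, the habenulae have barely begun to express cxcr4b, and the paired signal comes mainly from pineal projection neurons, so it can survive a complete habenular loss. That question would need cxcr4b at about 36 hpf and brn3a at 48 hpf.

But I have been asked about the pineal neurons themselves. The patches are the right cells, and the stacks I have will do.

I'll hide the genotypes, check that the embryos are at matching stages, and find the pineal outline in the nuclear channel. Then I'll count the cells within it that carry both cxcr4b and HuC/D, following each nucleus through the slices so that I count it once. After decoding, I'll compare totals per embryo between mutants and siblings.

If the counts bear out my first look, I'll report that the mutants make pineal projection neurons and give the numbers. I don't need to collect older embryos.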